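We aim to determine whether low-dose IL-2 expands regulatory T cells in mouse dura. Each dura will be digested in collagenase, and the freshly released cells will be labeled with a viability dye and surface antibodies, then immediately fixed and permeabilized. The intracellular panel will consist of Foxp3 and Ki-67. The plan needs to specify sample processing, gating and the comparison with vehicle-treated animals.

Foxp3 and Ki-67 are nuclear proteins that can be stained as they are at harvest, without stimulation. Intracellular cytokine panels differ in usually needing hours of PMA and ionomycin. For those, mouse dura stimulated whole before digestion has substantially better immune cell viability than a stimulated suspension, and the two orders merit a pilot. This study has no such incubation to reposition, so the tissue will go directly into enzyme.

1. Each harvest day will include IL-2 and vehicle animals in mixed order, so that processing day is not confounded with treatment. Tubes will be coded to conceal the group.

2. All duras will be digested promptly, with the same enzyme lot and timing. The cells will then be filtered, washed and kept cold.

3. Samples will receive a fixable viability dye, Fc block and surface antibodies. They will then be fixed and permeabilized with a transcription factor buffer set and stained for the two nuclear proteins.

4. A known number of counting beads will be added just before acquisition. Spleen cells will supply fluorescence-minus-one controls, sparing the small dural samples.

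5. Gating will proceed through singlets, live CD45+ cells, CD3+ CD4+ cells and Foxp3+ cells. Ki-67 will be assessed within the last gate, subject to a minimum event count fixed before decoding.

6. The primary outcome will be regulatory T cells recovered per dura, calculated by dividing Foxp3+ events by the fraction of added beads acquired. Their share of CD4+ cells and their Ki-67-positive fraction will be secondary outcomes. Viability will be recorded as a quality check.

7. Each mouse will count as one observation. We will estimate the treatment effect with harvest day as a blocking factor and report a 95% confidence interval.

The study will proceed with digestion at harvest, followed directly by staining.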